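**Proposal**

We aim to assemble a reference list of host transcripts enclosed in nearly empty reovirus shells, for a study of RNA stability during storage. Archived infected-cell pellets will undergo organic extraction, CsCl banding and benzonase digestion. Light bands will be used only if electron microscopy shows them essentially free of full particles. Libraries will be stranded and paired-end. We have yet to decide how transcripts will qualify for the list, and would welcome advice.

**Review**

Carryover of full particles is the obvious objection, and your microscopy criterion addresses it.

My concern is that the list will assert a location, while the measurement pools everything in a sampled volume. If that volume takes in more than the intended structure, its other occupants are misassigned. Microscopists meet this when measuring receptor movement at the cell surface: the focus is much deeper than the membrane, so receptors inside the cell are counted too.

Your slice of gradient is similarly generous, admitting any cellular material of the shells' density. A list based on abundance would be too long and could be headed by rRNA. You might then spend months following the stability of RNA that was never enclosed.

Some cellular RNA withstands all three of your purification steps in the absence of capsids, so make enrichment over capsid-free material the entry requirement. Process equal numbers of mock-treated cells in three independent preparations, drawing each at the light band's height. Dialyse, digest and sequence everything alike. Begin with at least eightfold enrichment and adjusted p below 0.01, and describe the rest as indistinguishable from background. Before listing a candidate as enclosed, test whether opening the shells makes it nuclease-sensitive, giving the mock the same treatment.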